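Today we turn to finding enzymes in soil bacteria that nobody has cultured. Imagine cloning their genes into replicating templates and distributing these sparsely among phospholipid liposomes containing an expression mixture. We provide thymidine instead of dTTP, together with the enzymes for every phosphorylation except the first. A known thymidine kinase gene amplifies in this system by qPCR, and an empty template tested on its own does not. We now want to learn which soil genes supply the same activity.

You might simply sequence whatever multiplies. But ask yourselves who made the nucleotide that each gene used. A phosphate's charge does not guarantee confinement, and a bilayer good enough for expression may let a producer nourish irrelevant genes next door. Sparse loading cannot stop that.

So begin by replacing 30 mol% of the lipid with cholesterol, scaling everything else proportionally, to make the bilayer less permeable. Prepare one batch with the known kinase and another with the empty template. Once any freeze-thawing is over, incubate them apart and half-and-half, with DNase outside. Because the templates were packaged separately, extra copying of the empty one in company points to cross-feeding.

For each template, raise the qPCR's per-cycle factor to the power of the drop in Ct. Divide the kinase's result by the empty template's, and you have enrichment. Repeat with and without cholesterol, and favor the best enrichment with usable recovery. That check matters, because this remedy is incomplete and borrowed from just one other enzyme. Confirm with premixed DNA before screening your soil genes.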